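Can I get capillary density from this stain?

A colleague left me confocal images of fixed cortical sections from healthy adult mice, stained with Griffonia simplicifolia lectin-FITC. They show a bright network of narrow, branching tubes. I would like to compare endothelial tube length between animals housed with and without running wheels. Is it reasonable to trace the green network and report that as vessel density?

Yes. The concern that this lectin labels smooth muscle instead of endothelium arises in rat brain arterioles dissociated with Liberase TM and trypsin, and even there labs' results are mixed and a CD31 co-stain is needed. You have mouse brain sections, where it is an established endothelial stain. Threshold both groups consistently, exclude any isolated, branched microglia, skeletonize the tubes, and divide their total length by the tissue area or volume imaged. Average the fields within each mouse before comparing groups. A spare section co-stained for CD31 makes a simple routine check.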